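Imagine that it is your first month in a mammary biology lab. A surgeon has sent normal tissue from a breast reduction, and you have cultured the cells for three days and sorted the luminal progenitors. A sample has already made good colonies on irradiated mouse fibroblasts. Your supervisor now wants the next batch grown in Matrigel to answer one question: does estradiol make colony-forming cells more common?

Who would put those helpful fibroblasts into the Matrigel too? Think about what happens to your control. Fibroblasts can almost double progenitor frequency before estradiol gets any credit, and the hormone then adds only a sliver. Leave them out, and estradiol itself may give you about a doubling.

Will the progenitors cope? They generally do if you crowd them, so put 50,000 on each 50 µL gel. Keep phenol red out, allow a week with pituitary extract, then remove the extract and compare a week of 10 nM estradiol with ethanol. Run both with 500 nM fulvestrant as well, to test receptor dependence. Bring out the fibroblasts only for the final colony assay. Your answer is colonies per epithelial cell plated, which tells you frequency rather than total yield.

Not every lab sees the same behavior, so check survival and compare your control with the input. Also test hormone-starved spare gels for PGR, GREB1, H19 and ESR1 after 24 hours of estradiol, and consider looking on day seven. You will usually see PGR climb, but don't throw cultures away merely because PGR and TFF1 sit still.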